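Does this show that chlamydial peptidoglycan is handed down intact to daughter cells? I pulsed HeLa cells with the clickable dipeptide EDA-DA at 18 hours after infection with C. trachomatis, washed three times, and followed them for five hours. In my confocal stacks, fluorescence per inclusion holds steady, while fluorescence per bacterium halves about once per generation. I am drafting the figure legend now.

Not yet, because a rapidly replaced wall gives the same picture if retained probe keeps relabeling it. Correcting for growth won't separate the two, and excess D-Ala-D-Ala competes poorly. You could overestimate the lifetime around tenfold.

Repeat the chase with 125 µM MP265, a reversible MreB inhibitor, after showing that it stops labeling when given alongside EDA-DA. Don't substitute a β-lactam or D-cycloserine, as both allow incorporation. Include vehicle and excess D-Ala-D-Ala arms, and fix at 0, 5, 15, 30, 45 and 60 minutes, then hourly. Fit background-subtracted integrated signal per blocked inclusion to A·exp(−kt) + C, and report ln(2)/k as the half-life during synthesis arrest.

Also wash the drug out of some wells after an hour, then fix after 30 and 60 minutes without probe. If label disappears and comes back, your steady signal was being resupplied from within.

Use a counterstain and viability assay to exclude bacterial loss, and confirm with 75 µM A22, watching for toxicity. Claim a lasting wall only if label persists while incorporation is blocked.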